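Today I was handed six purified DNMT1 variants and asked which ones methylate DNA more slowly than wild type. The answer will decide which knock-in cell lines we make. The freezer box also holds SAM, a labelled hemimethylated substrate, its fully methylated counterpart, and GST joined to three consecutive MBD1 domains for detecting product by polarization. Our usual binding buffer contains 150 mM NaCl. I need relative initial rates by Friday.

My rates will mean nothing unless the reader can tell product from substrate, and in our usual buffer it probably cannot. Tandem MBD1 shows essentially no methylation preference at 150 mM NaCl, likely because the extra domains grip DNA electrostatically. Even wild type could look inactive. I will start detection at 400 mM NaCl and 1.5 µM reader. Findings vary among labs, so I need to check that first.

1. I will put each probe at 15 nM in 20 mM HEPES, pH 7.4, with 0.5 mM EDTA and 0.5 mM DTT. I will titrate reader at 150, 300, 400 and 500 mM NaCl, reaching several micromolar because salt weakens binding. A narrow search on either axis could miss the working condition.

2. I will fit both dissociation constants and choose a salt level where Kweak/Ktight is large and product still approaches saturation. The reader concentration should sit near √(Kweak × Ktight).

3. I will mix standards from 0 to 100% product at constant total DNA, wait 10–15 minutes, and confirm a straight calibration line.

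4. I will run enzyme time courses with SAM and 30 nM substrate without NaCl, since salt inhibits DNMT1. Enzyme concentration and storage buffer carryover must match across variants.

5. At each time point, I will add an equal volume containing twice the final reader and salt concentrations. If my starting conditions hold, that is 3 µM reader in 800 mM NaCl. Besides stopping the reaction and making detection selective, this releases DNA from the enzyme. Otherwise, a variant that merely binds well could appear active.

6. After 10–15 minutes, I will read the plate, convert polarization to product, and divide each early slope by the wild-type slope. Wells without SAM will reveal residual enzyme binding.

If I include an inhibitor control, I will also test it on an enzyme-free 1:1 mixture of substrate and product to rule out effects on the reader.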